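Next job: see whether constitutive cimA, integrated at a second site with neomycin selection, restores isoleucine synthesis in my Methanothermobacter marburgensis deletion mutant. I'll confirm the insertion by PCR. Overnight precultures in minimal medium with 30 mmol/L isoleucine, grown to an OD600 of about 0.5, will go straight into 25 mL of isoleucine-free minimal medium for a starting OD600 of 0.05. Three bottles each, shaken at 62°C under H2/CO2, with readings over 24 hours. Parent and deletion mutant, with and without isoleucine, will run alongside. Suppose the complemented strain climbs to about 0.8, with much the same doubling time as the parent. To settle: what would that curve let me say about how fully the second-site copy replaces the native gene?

The inoculum deserves a look before the curve does. Going from an OD600 of 0.5 to 0.05 is only a tenfold dilution, so about 2.5 mL of preculture enters each bottle. The preculture will have used very little of its 30 mmol/L isoleucine, which leaves roughly 3 mmol/L in your nominally isoleucine-free medium.

Compare that with demand. An OD600 of 0.8 is roughly 0.3 to 0.4 g of dry cells per litre, and cells contain around 0.3 mmol of isoleucine per gram. The whole culture therefore needs about 0.1 mmol/L, and you are carrying over some thirty times that. Poor uptake could make 3 mmol/L support slower growth than 30 mmol/L, but the supply will not run out. I would expect the deletion mutant to grow substantially in the unsupplemented bottles too, possibly as well as the parent. That control would expose the problem, although even a slower mutant would leave you unsure how much the carryover was helping a partly complemented strain.

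A smaller concern is that H2 transfer often limits growth in shaken bottles, which can give strains with different biosynthetic capacities the same apparent rate. You can handle that by keeping the gas replenished and comparing early exponential growth.

As planned, the curve would not tell you how fully the second-site copy replaces the native gene, or even establish that it works, since an inactive copy could give the same result. PCR only confirms that it is there. Wash all the inocula two or three times anaerobically in isoleucine-free medium, then follow growth through at least one further transfer without isoleucine. If the deletion mutant then stalls while the complemented strain matches the parent in doubling time and yield, you can say that the copy fully restores growth under these conditions, though not that it reproduces native enzyme levels or regulation.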